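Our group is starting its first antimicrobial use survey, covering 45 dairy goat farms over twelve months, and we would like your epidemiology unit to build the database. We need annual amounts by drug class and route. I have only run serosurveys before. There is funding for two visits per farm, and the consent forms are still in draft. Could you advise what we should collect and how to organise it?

Collect product quantities and let the database calculate active ingredient by class and route. Visit at the start and end, counting medicine stocks both times. Use is opening stock plus purchases, minus closing stock and disposals.

Amend the consent forms now to cover veterinary, pharmacy and feed mill records. Get prescriptions and sales from every practice serving each farm, since premixes sold by vets bypass mills and farmers may not mention them. Leave a bin for empties and a treatment diary, and phone quarterly, asking specifically about outbreak treatments in feed or milk. Record product, supplier, strength, quantity, date, route, age group and reason, including medicated milk replacer and drugs the vet administers. Collect average doe and kid numbers and weights for denominators.

Use linked tables for farms, animal counts, products, ingredients, stocks, prescriptions, purchases and treatments, keeping original units. Report total mass and mg/kg, with intramammary tubes per doe separately.

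Pilot on three farms, and record the route actually used, since off-label treatment is common in goats.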